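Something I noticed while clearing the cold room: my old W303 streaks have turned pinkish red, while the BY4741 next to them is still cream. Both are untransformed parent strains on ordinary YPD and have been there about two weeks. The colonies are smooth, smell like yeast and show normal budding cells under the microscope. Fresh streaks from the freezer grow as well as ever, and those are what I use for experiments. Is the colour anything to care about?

No, that's normal for W303. It carries the ade2-1 mutation, so when the adenine in YPD runs low, an intermediate of adenine synthesis builds up and forms a red pigment in the vacuole. BY4741 has a working ADE2 gene and stays cream.

Toss the old plates and carry on with your fresh streaks. If you ever do fluorescence microscopy or flow cytometry with W303, add about 40 to 100 mg/L adenine to the medium and use log-phase cells, because the pigment autofluoresces.

When picking from a plate that has coloured up, take a typical pink colony. The odd white one is often a petite or has picked up another mutation in the adenine pathway.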